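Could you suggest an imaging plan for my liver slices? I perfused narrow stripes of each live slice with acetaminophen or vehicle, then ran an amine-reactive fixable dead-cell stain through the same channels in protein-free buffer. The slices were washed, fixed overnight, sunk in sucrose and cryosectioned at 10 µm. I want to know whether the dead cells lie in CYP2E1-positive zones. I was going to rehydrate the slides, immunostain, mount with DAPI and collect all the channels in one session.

Go ahead as planned. Rehydration is a concern when live tissue was labeled with Hoechst or SYTOX Green, which bind noncovalently and can spread to all nuclei once sections are wetted. Those patterns must be imaged dry first. Your amine-reactive stain is covalently attached to protein, so it will stay in the cells it labeled, and a dry image is unnecessary. Stain for CYP2E1 with a spectrally separate fluorophore, mount, and image everything together. Then compare the fraction of brightly labeled cells inside and outside CYP2E1-positive zones, for both drug and vehicle stripes.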